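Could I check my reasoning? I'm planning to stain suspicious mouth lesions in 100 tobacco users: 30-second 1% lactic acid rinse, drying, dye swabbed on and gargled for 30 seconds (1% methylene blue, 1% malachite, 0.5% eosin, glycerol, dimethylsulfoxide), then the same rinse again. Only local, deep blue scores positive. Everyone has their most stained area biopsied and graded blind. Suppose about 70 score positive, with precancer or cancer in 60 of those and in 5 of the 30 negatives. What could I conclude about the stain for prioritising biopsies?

You could conclude that the stain is useful for deciding whom to biopsy first in patients like these, but that a negative result cannot excuse a suspicious lesion from biopsy.

Let me lay out the numbers. You would have 60 true positives, 10 false positives, 5 false negatives and 25 true negatives. Sensitivity is 60/65, or 92%, and specificity is 25/35, or 71%, with rough 95% intervals of 83–97% and 55–84%. Starting from a 65% chance of disease, a positive stain raises it to 86% and a negative lowers it to 17%. That is a worthwhile separation.

Could normal mucosa hold the dye and flatter those figures? Some may, particularly on the rough surface of the tongue. But the second rinse removes loose dye, diffuse colour doesn't score, and the stained area itself goes for blind histology. Any harmless patch that fooled you is therefore already among the 10 false positives and counted in your specificity. Since the negatives are biopsied too, you have also measured the misses directly.

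Those misses set the practical limit, because one in six stain-negative patients still has precancer or cancer. The predictive values also belong to this high-risk group and wouldn't carry over to general screening. In your clinic, putting positives first would find 92% of the cases within the first 70% of biopsies, with the remaining patients biopsied afterwards.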